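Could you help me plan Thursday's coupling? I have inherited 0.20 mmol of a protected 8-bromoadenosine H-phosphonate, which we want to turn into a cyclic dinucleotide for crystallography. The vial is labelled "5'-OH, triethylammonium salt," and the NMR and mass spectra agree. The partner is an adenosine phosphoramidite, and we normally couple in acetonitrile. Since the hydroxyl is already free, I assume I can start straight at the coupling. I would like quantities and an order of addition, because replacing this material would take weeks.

Begin by treating the salt with dichloroacetic acid and then pyridine, just as though it still carried a trityl group. A free hydroxyl is of little use if the compound sits undissolved, and triethylammonium H-phosphonates sometimes do exactly that in acetonitrile. Extra pyridinium trifluoroacetate or a switch to ethylthiotetrazole leaves that obstacle in place, whereas this treatment can remove it.

Before Thursday, make sure the protecting groups will survive brief exposure to the acid.

On the day, dissolve your 0.20 mmol in 2.4 mL of dichloromethane. Add 36 µL of water, followed by 2.4 mL of 6% dichloroacetic acid in dichloromethane. After 10 minutes of stirring, add 0.29 mL of pyridine, which is about two molecules for each molecule of acid. Strip off the solvent and dry the residue by three evaporations from anhydrous acetonitrile.

Keep everything that remains in the flask. It contains pyridinium dichloroacetate, which is probably your activator. Extraction or chromatography could take that away or regenerate the original salt.

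Add 0.5 mL of anhydrous acetonitrile and inspect the mixture. Only when it has dissolved should you add the phosphoramidite, 0.26 mmol in about 1.5 mL of dry acetonitrile. This takes the H-phosphonate from roughly 0.4 M to 0.1 M. Allow 10 minutes at room temperature, with no separate activator.

Record a phosphorus spectrum at this point. You want a phosphite triester signal around 140 ppm alongside the H-phosphonate at roughly 0–6 ppm. Should conversion stop with solid still visible, get that solid dissolved before considering other activators. Otherwise, add 0.60 mmol of tert-butyl hydroperoxide, wait 30 minutes, and quench, detritylate and cyclize as you normally do.

This is a sensible default with limited support across substrates, and your analogue might manage without it. To find out, see whether the untreated salt dissolves readily at 0.1 M, and if so try small portions both ways.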